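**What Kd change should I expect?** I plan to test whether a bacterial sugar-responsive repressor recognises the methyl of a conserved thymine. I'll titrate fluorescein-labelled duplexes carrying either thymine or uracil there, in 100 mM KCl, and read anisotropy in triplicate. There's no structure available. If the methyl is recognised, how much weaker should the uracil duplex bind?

**Best answer**

You're disabling one contribution and measuring only overall performance. When a system can reach the same result another way, that comparison shows the loss minus whatever was recovered. Mice with poor coordination, for instance, can crawl along a beam about as fast as healthy mice walk it, so a stopwatch misses their deficit.

Your titration is similarly blind to how the protein holds on. Without the methyl, it might distort the DNA and gain energy elsewhere. The shift would then be too small, and you could reject a real interaction.

So you might see severalfold weakening, but almost none is also compatible with recognition. That happens with one phage repressor, probably through compensation, and nobody knows how common it is.

Add duplexes with C:G and 5-methyl-C:G at that position, making all four about 60 base pairs long. Compare RT ln[Kd(U)/Kd(T)] with RT ln[Kd(C)/Kd(5-methyl-C)], using 0.59 kcal/mol for RT at 25 °C. Then run DNase I footprints without protein and at saturation. Methylcytosine rescue with a normal pattern supports recognition. If uracil changes the cleavage only when protein is present, its Kd belongs to a different complex and can't isolate the methyl's contribution.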